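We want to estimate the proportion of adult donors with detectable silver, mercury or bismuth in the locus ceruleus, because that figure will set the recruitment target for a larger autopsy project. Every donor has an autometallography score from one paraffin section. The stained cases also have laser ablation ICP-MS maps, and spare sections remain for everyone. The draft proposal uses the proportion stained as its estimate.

Begin with how each signal arises. Let tissue hold reactive inorganic metal R and other forms U. Grains appear when R exceeds a tiny threshold. A map is positive when an element's R + U exceeds a much higher one. A large U with negligible R therefore gives only a map signal, while a small R alone gives only grains. Neither negative implies the other.

If s is the proportion stained and q is the proportion of unstained donors with positive maps, the required prevalence is

P = s + (1 − s)q.

The draft assumes that q is zero. In this nucleus, anticipate one half or more, chiefly from silver. With s = 0.6 and q = 0.5, P would be 0.8.

That expectation is thinly supported and the chemistry is inferred, so measure q. Map adjacent sections from all unstained donors, score them blind, and divide positives by the number mapped, attaching a binomial interval.

Since mapped silver could belong entirely to U, it also cannot identify grains. Restain after potassium cyanide treatment, with cyanide precautions. Disappearance favours silver, and survival favours mercury or bismuth.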